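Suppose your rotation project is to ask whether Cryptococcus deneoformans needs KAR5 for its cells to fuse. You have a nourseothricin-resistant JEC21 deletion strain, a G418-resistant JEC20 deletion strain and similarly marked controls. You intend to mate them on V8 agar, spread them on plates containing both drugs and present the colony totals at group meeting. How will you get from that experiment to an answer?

Those plates will give you about a third as many colonies as the controls, and you will be tempted to announce a fusion defect. But in this cross, mutant cells linked by a conjugation tube fuse at close to the normal frequency.

So put Nop1-GFP into one parent, and start mutant and control crosses side by side on V8. A day later, find about 100 linked pairs in each and work out what fraction glow in both cells.

Is that sure to work? For telling whether linked cells fuse, yes, it separates KAR5 loss from a real membrane fusion failure such as PRM1 loss. For explaining your missing colonies, no. Products with unfused nuclei might arrest or die. Equally, the mutants might form fewer pairs, which you would never notice by scoring only those that did pair. That question remains open, so please don't turn the difference into a survival rate.

Bring both measurements to group meeting, and leave "fusion defect" off the slide unless the mixing drops too.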